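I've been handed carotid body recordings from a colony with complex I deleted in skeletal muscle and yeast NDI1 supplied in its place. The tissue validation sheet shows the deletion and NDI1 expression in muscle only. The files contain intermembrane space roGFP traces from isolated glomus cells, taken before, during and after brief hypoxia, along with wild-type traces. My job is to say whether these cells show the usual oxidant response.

Do I need another probe? I would if the glomus cells contained NDI1. It faces the matrix and can turn the hypoxic fall in oxidants there into a rise, even beside native complex I, while the intermembrane trace looks ordinary.

But expression here is confined to muscle. These isolated cells use only their own complex I, so the recordings answer the question. I'll subtract background, calculate F400/F484, and take hypoxia minus baseline for each cell. If the increase is reversible and resembles wild type, I'll report the usual response.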